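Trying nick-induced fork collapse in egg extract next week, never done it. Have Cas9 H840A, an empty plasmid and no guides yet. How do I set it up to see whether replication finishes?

I'd replicate a plasmid with one nickase target, using radiolabeled dATP to measure synthesis across it. Tandem targets increase collapse but can suppress completion, possibly because Cas9 stays bound. Order guides today, as synthetic ones can arrive within a week. Pick two or three per strand, to use singly, that miss any loading control. H840A cuts the displaced, PAM-containing strand.

Assemble Cas9 with a slight excess of guide for ten minutes at room temperature, then test on plasmid at roughly tenfold molar excess for 30 to 60 minutes at 37 °C. Choose a guide that converts nearly all the supercoiled DNA to open circles without making linears.

Assuming you're using HSS and NPE, license at about 7.5 ng/µl in HSS for 30 minutes at room temperature, adding RNP for the last ten. Extract ligates bare nicks quickly, so check nicking on a denaturing gel, and add more RNP or try D10A if it's poor. Start replication with two volumes of NPE, with alpha-32P dATP present. Sample at 5, 10, 20, 30, 60 and 120 minutes into SDS and EDTA, treat with proteinase K, and run on 0.8% agarose. Include a no-guide control and a nicked sample with geminin added before licensing, which reveals labeling from repair alone. Add dCas9 if you can get it, to control for obstruction.

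The control should be mostly supercoiled monomer by 30 to 60 minutes. Collapse should give linear or slowly migrating species and a resection smear. Estimate the collapsed fraction from early linear (L) and circular monomer (C) signals: f = 2L/(L + C). Rapid repair lowers this estimate.

The intact strand still yields a circular daughter, and linears can disappear without finishing, so neither proves completion. Phenol-chloroform extract the 120-minute sample, since columns lose large repair products. Digest, then normalize the fragment spanning the site to a control fragment and the no-collapse reaction. Completion should lift it above 1 − f/2, adjusted for replication efficiency. Check for full-length nascent strands on a denaturing gel too.

One target gives modest collapse and noisy results, so plan about six replicates. If you stay at baseline, try a positive control with five same-strand Nb.BsmI nicks between tet operators, removing the enzyme and prebinding Tet repressor to inhibit ligation.

On an empty plasmid, forks reach the nick from both sides, which completion needs here. Following a single fork takes a barrier on one side, such as a LacI-bound lacO array, but don't expect restart.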